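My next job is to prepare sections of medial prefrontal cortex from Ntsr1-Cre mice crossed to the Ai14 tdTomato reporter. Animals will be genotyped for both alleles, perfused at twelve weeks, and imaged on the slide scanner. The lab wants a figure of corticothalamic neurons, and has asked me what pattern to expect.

A missing allele would be the everyday worry, but genotyping takes care of that.

I'm tempted to predict a tidy layer 6 band, yet that picture comes from primary cortex. A genetic switch may be thrown in different cells in a different place, or at a different age. This cross changes the place and also records developmental Cre activity, so I could caption red cells as corticothalamic when they aren't.

With adult AAV injections, prefrontal results already vary among labs. GN220 can label a few layer 5a cells that project densely to accumbens, and a line listed as GN209 labels mostly layer 6 corticothalamic cells. Whether ancestry explains that is untested, and neither pattern need hold in a cross. I can only say that I suspect a departure from the familiar band.

I'll identify our founder line, counterstain with calbindin, Ctip2 and FoxP2, and compare prefrontal with motor cortex. I'll scan accumbens and thalamus too. Since red axons in a cross could come from anywhere, I'll ask for retrograde tracing from both targets before writing the caption.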